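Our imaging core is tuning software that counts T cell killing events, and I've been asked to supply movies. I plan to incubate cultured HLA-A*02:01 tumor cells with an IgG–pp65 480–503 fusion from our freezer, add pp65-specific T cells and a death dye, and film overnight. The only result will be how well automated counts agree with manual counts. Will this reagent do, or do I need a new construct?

Use what is in the freezer. That fusion misleads when killing in culture is taken as proof of cytosolic delivery or receptor specificity, since it also loads surface MHC-I from outside. Such questions call for the tailed 480–516 version.

Your result is agreement between two ways of counting deaths. Either loading route produces real T cell killing, so the route cannot distort that comparison. Mark the targets with 480–503, include unmarked wells to give the software some quiet fields, and record your movies.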